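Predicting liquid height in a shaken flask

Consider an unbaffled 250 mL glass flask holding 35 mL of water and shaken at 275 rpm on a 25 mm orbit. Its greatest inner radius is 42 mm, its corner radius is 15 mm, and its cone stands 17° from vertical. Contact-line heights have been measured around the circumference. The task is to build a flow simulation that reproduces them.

Accuracy depends chiefly on how the base joins the cone. Ending the corner after a quarter turn leaves an abrupt change of slope. Static volume arguments dismiss it, since the wall shifts by less than a millimetre, but in moving liquid it can lower the crest and tail by as much as 15 mm or so and introduce a spurious shoulder.

For greatest radius R, corner radius r and cone angle α, draw the arc through 90° + α, here 107°. The cone then begins at height r(1 + sin α) = 19.4 mm and radius R − r(1 − cos α) = 41.3 mm.

Solve by volume of fluid with k-ω SST, 140 µm wall cells and a rotating horizontal acceleration (2πn)²d₀/2, for n revolutions per second and orbit diameter d₀. Trace the 0.5 liquid-fraction height around the flask, stepping inward from the wall until the outline settles. Judge leading edge, crest and tail separately, accepting a crest up to 3 mm low.

Tuning wetting properties or resolving the water film gains little. The junction error has been sized at only one operating point, so simulate both profiles if its local value matters.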